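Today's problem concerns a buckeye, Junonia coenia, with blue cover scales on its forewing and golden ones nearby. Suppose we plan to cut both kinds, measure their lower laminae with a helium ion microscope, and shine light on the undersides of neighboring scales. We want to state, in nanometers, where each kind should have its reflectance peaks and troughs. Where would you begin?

Most of you would put the mean thickness into the ideal film equation and write down the answer. You would get the right spectral shape and the right color order. Your wavelengths, though, could be about 60 nm too short. Fit thickness from such a spectrum, and it comes out about 20 nm greater than the section.

This happens in Junonia and Precis cover scales, but results differ from lab to lab. So test your own bench. Add a few more uniform patches of other hues, and compare their mean peaks and troughs with the model. Put a known film through both instruments, and correct any measurement fault first.

Are the differences small and scattered around zero? Then change nothing. Do they keep pointing one way? Then try fitting an offset from your data, leaving some patches out. This remedy isn't proven, and it won't tell you whether the optics are complicated or your thickness and index are off. Report both thicknesses, and use the offset only if those omitted patches are predicted better.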